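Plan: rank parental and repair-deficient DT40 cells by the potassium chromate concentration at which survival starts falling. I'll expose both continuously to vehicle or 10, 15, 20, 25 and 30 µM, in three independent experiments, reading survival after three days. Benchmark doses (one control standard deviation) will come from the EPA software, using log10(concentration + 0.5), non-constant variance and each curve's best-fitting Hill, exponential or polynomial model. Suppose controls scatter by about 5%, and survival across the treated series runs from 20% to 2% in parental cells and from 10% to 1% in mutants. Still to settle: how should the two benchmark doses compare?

Benchmark dose modelling grew up around toxicology data with doses spanning little effect to clear effect. It relies on observations near the benchmark response to anchor the curve. Here, one control standard deviation corresponds to about 95% survival, yet the lowest dose leaves only 20% or 10%. The entire onset lies in the unsampled gap between zero and 10 µM.

The size of that problem depends on curve shape. Simple exponential killing through the 10 µM points gives rough benchmark doses of 0.3 µM for parental cells and 0.2 µM for mutants. A shoulder, plausible wherever repair or detoxification operates, could move either to several micromolar. That roughly tenfold uncertainty swamps the apparent difference. Choosing models separately could even reverse the order, since fit is judged on the tails, while the arbitrary 0.5 offset sets how wide the gap appears.

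The two benchmark doses therefore cannot be meaningfully ranked from this design, even if the software returns a lower mutant value. The data would support greater mutant sensitivity at 10–30 µM, but not an earlier onset. A series from roughly 0.03 to 10 µM in twofold or threefold steps is needed, fitted with a common model family and benchmark response.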